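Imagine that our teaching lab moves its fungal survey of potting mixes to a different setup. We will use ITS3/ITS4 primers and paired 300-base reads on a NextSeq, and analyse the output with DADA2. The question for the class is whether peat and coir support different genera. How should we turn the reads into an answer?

Remember that a quality filter is fair only if bad reads are spread evenly among organisms. With fITS7/ITS4 on a MiSeq, they aren't. In mock communities and ant gardens, Trichoderma reads start well and then abruptly worsen. Their tails defeat filtering and merging, so even pure Trichoderma DNA can yield a table with no Trichoderma in it. Cut off the tails, and about four pairs in five come through.

We are changing primers, instrument and habitat, and the size of the bias under those conditions has yet to be established. But we still filter and merge, so we begin with the same protection. Write this down: Trimmomatic, paired-end mode, SLIDINGWINDOW:5:20, on the raw reads of every sample. It clips each read once a five-base window averages below Phred 20. Only afterwards do we remove primers, filter without fixed truncation, denoise and merge.

To check the new setup, we also run a few of our worst-retained samples and a normal one unclipped, and compare genus counts and variant lengths. Should clipping cost us long variants, we first try easing it. Otherwise, we compare peat with coir using the clipped reads.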